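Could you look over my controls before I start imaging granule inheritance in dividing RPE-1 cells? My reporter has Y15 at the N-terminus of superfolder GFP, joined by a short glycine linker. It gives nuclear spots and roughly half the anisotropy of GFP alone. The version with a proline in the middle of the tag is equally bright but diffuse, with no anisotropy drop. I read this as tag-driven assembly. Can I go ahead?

Readings like yours arise when Y15 packs fluorophores close enough to exchange energy, while GFP's weak dimerization probably links the fibrils into spots. A monomeric cargo might show only the anisotropy drop. Assembly itself can falter when Y15 is the last thing in the protein, and the sparse evidence favors moving it forward or adding HA after it. Yours is already N-terminal, so your interpretation stands. Keep the construct and start the time-lapse, imaging the proline control alongside it with the same settings and at comparable expression.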